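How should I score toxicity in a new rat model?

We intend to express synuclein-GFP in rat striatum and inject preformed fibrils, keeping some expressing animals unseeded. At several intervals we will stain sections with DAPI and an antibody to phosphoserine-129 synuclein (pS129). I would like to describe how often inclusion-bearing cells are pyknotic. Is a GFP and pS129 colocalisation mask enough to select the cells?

Test the mask on a few animals first. In seeded mouse cortex strongly overexpressing A53T synuclein-GFP, a small group of GFP inclusions can lack pS129, often in pyknotic cells. Your mask might likewise undercount death in rats.

Use your unseeded animals to set a cutoff for bright, compact GFP. Select objects without viewing pS129, then grade the antibody signal and nuclei. Compare each rat's pyknotic fraction with the mask on and off. Examine negatives with an amyloid dye spectrally clear of GFP and DAPI, and check for engulfment, since they could be debris or condensed, non-fibrillar GFP.

Add NeuN, GFAP and Iba1 too. In those mice, astrocytes hold most late inclusions, and non-neuronal hosts outlive neuronal ones by months. Fixed tissue omits cleared cells, so pooling could obscure neuronal loss in your model.

Present both figures by cell type and interval, with unverified objects listed apart. Keep the mask if they match. If amyloid-positive, unengulfed negatives lift the figure, try selecting by GFP morphology and noting pS129 afterwards.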